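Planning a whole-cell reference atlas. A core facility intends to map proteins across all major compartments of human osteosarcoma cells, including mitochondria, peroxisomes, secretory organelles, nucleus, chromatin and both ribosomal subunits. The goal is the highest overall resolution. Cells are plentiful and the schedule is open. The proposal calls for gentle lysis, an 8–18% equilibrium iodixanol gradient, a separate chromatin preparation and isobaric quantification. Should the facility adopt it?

**Assessment.** The proposal fits the goal. A different method deserves the first pilot when the main question is peroxisomes against mitochondria, because finely stepped differential centrifugation separates that pair better in gently lysed osteosarcoma cells. This atlas needs overall resolution, which is higher with the gradient workflow. Pelleting poorly resolves nucleus from chromatin, and the ribosomal subunits from each other. The gradient workflow takes roughly three times as long to fractionate, which the schedule allows.

**Procedure.**

1. Break the cells gently in isotonic, detergent-free sucrose, and clear away those left intact.
2. Run the 8–18% gradient to equilibrium and collect fractions along its length. Make the separate chromatin preparation as proposed.
3. In a pilot, blot every fraction for mitochondrial, peroxisomal, endoplasmic reticulum, lysosomal and endosomal markers, along with markers for the other compartments in the atlas. Laboratories get differing results for peroxisomes and mitochondria, which separate well in mouse liver after pelleting and a denser gradient, so confirm their behaviour in your preparation.
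4. Quantify each replicate in a single isobaric multiplex, and rescale every protein's profile so that it totals one.
5. View the markers across several principal components. Expect mitochondria and peroxisomes to sit close in the first two and to separate well in later ones. That appearance is normal for this gradient, and proteins that both methods classify get the same mitochondrial or peroxisomal assignment.
6. Score each compartment pair on its full profiles, dividing the mean distance between the marker sets by the mean distance within each. Treat a ratio near one as poor separation, and check that the pattern holds across replicates.
7. Classify proteins against the resolved marker sets, reporting a merged class for any that still overlap.

**Decision.** Adopt the gradient workflow as proposed, and begin the full replicates once the pilot shows reproducible marker profiles.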